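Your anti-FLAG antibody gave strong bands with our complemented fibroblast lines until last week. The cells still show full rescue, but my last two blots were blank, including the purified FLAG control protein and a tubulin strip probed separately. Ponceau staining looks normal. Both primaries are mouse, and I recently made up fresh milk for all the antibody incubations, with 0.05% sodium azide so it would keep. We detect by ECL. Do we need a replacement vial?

Probably not. The likeliest culprit is the azide, which inhibits the HRP on your secondary. Losing tubulin too points to a shared detection step, and Ponceau shows that transfer worked.

1. Wash the membrane thoroughly in TBST, then reprobe for an hour with freshly diluted secondary in azide-free milk. Azide is fine in stored primaries if you wash well afterwards.
2. If it stays blank, add 1 µl of secondary stock to 1 ml of mixed ECL in the dark. It should glow blue. If not, try fresh ECL to see which reagent has failed.
3. If it glows, check that the secondary is anti-mouse, then repeat with fresh primary dilutions and a borrowed secondary.

To keep milk without azide, freeze it in single-use aliquots.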